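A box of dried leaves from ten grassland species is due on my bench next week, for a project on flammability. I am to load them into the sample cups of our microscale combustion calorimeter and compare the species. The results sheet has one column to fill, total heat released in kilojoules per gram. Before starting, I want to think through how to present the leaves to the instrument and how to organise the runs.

Grass and a hot surface remind me of a difficulty with epiradiators. Leaves placed directly on a 500 W disc ignite instantly, so anyone comparing ignition delays is left with nothing to time. Holding the sample on wire mesh 1 cm above the disc restores a delay of a few seconds.

Does that touch my job? My one column is heat per gram. The calorimeter heats the sample at a controlled rate, oxidises the released gases in a separate combustor, and calculates heat from the oxygen consumed. I will never be timing a first flame, so a raised support would add nothing. The ordinary procedure is the right one.

1. I'll redry the leaves to constant mass and store them in a desiccator, so that water doesn't inflate the sample weights.
2. I'll grind and mix each plant's material, because a few milligrams must represent the whole lot.
3. I'll calibrate the oxygen sensor, verify the gas flows, and run the lab's reference material.
4. I'll weigh about 5 mg straight into a clean, tared cup and record the exact mass.
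5. I'll use our normal programme, heating at 1 °C per second under nitrogen, with the combustor at 900 °C and the same final sample temperature throughout.
6. I'll correct the baseline and integrate the heat release rate, in watts per gram, over time in seconds. That gives joules per gram, which I divide by 1,000 for the sheet.
7. I'll reweigh the cup to keep a record of the residue, and run each material in triplicate, with the species in random order.

I will average the repeats for each plant and then compare species, expressing everything per gram of initial dry mass. The leaves go directly into the cups, and I can book the instrument with its standard settings.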